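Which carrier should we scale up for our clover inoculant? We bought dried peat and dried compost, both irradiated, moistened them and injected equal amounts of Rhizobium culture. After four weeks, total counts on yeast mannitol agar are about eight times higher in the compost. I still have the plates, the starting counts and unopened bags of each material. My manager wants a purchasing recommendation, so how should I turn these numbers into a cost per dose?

A nonselective plate counts whatever can grow on it, including organisms that survived irradiation of the carrier. Drying generally raises radiation tolerance, and four moist weeks give a few survivors time to reach millions per gram. Your compost could therefore be winning on bacteria you never added. How often this happens is poorly documented, so check before buying.

Go back to your plates, tally each colony type and test several of each by strain-specific PCR. Multiply the total count per dry gram, N, by the confirmed fraction, f. Meanwhile, moisten replicate spare bags with sterile liquid, incubate them uninoculated for the same four weeks and plate at intervals. Hold those plates for a week or longer and note the detection limit.

The carrier cost per dose is the price per dry gram multiplied by the cells required per dose, divided by fN.

If the spare bags yield nothing and the colonies are your strain, the ranking stands. Otherwise, survivors may also have suppressed the rhizobia, which f cannot correct. Autoclave both carriers moist, retest and compare again, remembering that heat alters their chemistry.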